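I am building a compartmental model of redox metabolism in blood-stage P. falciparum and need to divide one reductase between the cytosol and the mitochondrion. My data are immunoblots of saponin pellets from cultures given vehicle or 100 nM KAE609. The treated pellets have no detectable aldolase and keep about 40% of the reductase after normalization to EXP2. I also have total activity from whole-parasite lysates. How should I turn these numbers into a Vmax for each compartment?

Remeasure the split at 1 µM KAE609 before putting it in the model. A cytosolic enzyme may escape only partly at 100 nM even though aldolase has cleared, so your 40% could assign the mitochondrion capacity that belongs to the cytosol. An aldolase correction cannot repair that.

Expose matched aliquots of synchronous trophozoites, 30–34 h old and in normal-sodium medium, to vehicle, 100 nM or 1 µM for 2 h. With the drug still present, add saponin to 0.05%, using a lot shown to give drug-dependent aldolase release. Wash twice in PBS, dissolve in 2% SDS and blot equal parasite equivalents. Should aldolase persist, examine staging and saponin before increasing the drug.

Calculate R = (reductase/EXP2 at 1 µM) ÷ (reductase/EXP2 in vehicle). The dose guidance rests on a single enzyme's isoforms, so if retention drops between your doses, add more to find a plateau. Confirm that a soluble matrix marker stays and that imaging places the remainder in the mitochondrion. Then, assuming equal specific activity, assign R × total Vmax to the mitochondrion and the rest to the cytosol.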